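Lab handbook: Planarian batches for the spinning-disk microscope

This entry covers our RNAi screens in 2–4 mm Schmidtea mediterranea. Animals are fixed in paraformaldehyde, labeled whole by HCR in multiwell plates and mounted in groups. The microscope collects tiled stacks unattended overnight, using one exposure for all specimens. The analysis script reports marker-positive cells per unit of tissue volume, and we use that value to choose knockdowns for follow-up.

A hurried run can report too few cells in thicker animals because faint interior cells escape detection. Proteinase K alone improves penetration but hardly raises brightness.

1. After bleaching, incubate in DEEP-Clear S1 for 30 minutes at 37°C, then wash in SSCT (5× SSC, 0.1% Triton X-100). This step strongly improves both depth and brightness, making digestion unnecessary.
2. Prehybridize for 30 minutes and hybridize for two hours with 10 nM probes at 37°C. Overnight incubation adds no noticeable signal.
3. Use four 30-minute changes of HCR wash buffer at about 23°C, because this approximately triples signal relative to 37°C.
4. Amplify overnight at room temperature with 60 nM of each hairpin. Wash, post-fix, quench and rewash to stabilize the label.
5. Mount in ProLong Glass to stop drift. Never substitute Scale S4, which eliminates the signal.
6. Include biological-negative and no-probe wells, because cool washes are less stringent.
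7. Plot intensity against depth and hand-count single deep planes. Evidence for this preparation is limited and does not establish counting accuracy.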